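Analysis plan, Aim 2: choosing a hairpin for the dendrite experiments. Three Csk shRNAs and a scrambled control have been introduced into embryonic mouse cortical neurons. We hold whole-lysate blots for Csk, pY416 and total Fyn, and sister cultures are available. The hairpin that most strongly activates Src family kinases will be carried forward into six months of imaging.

Ranking will use surface-associated pY416, because unresponsive internal kinase could make effective hairpins look inert in lysates. We will label intact sister cultures with sulfo-NHS-biotin, lyse in 1% Triton X-100 without SDS to keep kinases bound to labeled proteins, and capture on streptavidin. For each culture, R will equal pull-down pY416 divided by input pY416, measured on one membrane at fixed loading proportions. Hairpins will be ranked by R relative to the paired scrambled control, with both signals reported. As this readout has had little validation, a pilot will check its repeatability.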